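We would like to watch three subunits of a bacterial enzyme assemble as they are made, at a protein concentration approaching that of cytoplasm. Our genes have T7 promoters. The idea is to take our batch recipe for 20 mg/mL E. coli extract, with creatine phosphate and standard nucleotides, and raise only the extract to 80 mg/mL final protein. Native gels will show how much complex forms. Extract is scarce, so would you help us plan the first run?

Spend a little extract on a nucleoside triphosphate (NTP) titration first. For σ70-driven superfolder GFP in lysozyme, osmotic shock and freeze-thaw extract, your proposed change cuts yield by about 80%, and doubling NTPs roughly triples what remains. Anticipate a similar shift with T7 and your subunits, but verify it, since scarce subunits would look like poor assembly on a native gel.

Why would more extract call for more NTPs? My best guess is that it burns through nucleotides faster, until too little adenine nucleotide remains for energy regeneration.

Set up six small reactions, with 1×, 2× and 3× NTP at both 20 and 80 mg/mL. Take 1× as 1.0 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Measure the subunits on a denaturing gel or blot, so that synthesis is scored independently of assembly. Aim to approach the dilute yield, without counting on beating it.

Leave the dilute control at 1×, as extra NTPs inhibit dilute reactions, and run the concentrated assembly experiment at whichever level makes the most subunit.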